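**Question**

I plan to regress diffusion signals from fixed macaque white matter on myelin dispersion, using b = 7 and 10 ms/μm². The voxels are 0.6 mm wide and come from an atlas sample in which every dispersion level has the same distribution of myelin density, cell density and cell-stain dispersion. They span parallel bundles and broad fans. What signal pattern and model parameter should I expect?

**Best answer**

A single predictor can pick up the influence of anything that varies with it. Protein trees offer a loose parallel, where shared slowness of evolution can probably masquerade as kinship.

In white matter, the usual companion is myelin density. It tends to fall as dispersion rises, adding a small spherical mean shift that makes extra-axonal space replacing axons the confident winner unless the metrics are fitted jointly.

That requires density to change with dispersion among the voxels analysed. Yours has the same distribution at every level, as do the other stain metrics, so they have no trend to pass on.

Go ahead with your regression and score the candidates as usual. Expect falling anisotropy and essentially flat means in both shells, pointing to orientation dispersion.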